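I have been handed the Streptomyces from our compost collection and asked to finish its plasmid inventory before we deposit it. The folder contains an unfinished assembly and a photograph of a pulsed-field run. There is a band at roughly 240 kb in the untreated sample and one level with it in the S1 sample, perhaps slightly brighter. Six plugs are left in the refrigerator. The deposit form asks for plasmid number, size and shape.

I am tempted to put down one linear plasmid, since those are common in Streptomyces. But what would I see if there were also a 240 kb circle? It could sit in the well until S1 opened it, then run with the other plasmid. I would get this very photograph. The extra brightness is a hint, but loading could explain it.

So I need to know which sequences are in that band. I'll search the unjoined contigs for replication genes, keeping shortish candidates because linear plasmids can assemble short. Each candidate gets its own Southern probe, checked against the others. Above all, I must leave the wells attached when I transfer the two lanes. A signal that moves from well to band with S1, alongside another that bands regardless, would expose a second plasmid. I'd then close the circle by outward PCR and sequence the join.

Can I call whatever bands untreated linear? No, some circles do that too. I'll save plugs for a single cut far from the supposed ends, expecting two shorter pieces if it is linear and one full-length piece if circular. For now, the form gets "at least one, topology unconfirmed."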